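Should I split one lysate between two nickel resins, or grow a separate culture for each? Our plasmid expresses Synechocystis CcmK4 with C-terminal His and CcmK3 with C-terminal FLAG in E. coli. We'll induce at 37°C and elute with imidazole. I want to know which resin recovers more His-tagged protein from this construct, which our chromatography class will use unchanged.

Split one lysate. Your proteins carry additions, and those can distort molecular partnerships. A self-associating tag even lets inactive Parkin enzyme accumulate on damaged mitochondria, probably by strengthening its hold.

That misleads when the tagged molecule is taken to represent the native one. Your arrangement does understate CcmK3–CcmK4 association, and the CcmK4 is probably proteolysed, which is why association studies put its His tag at the N-terminus.

But the tagged material is itself your subject. Whatever the tags do, both resins receive exactly what the class will purify. Keep the plasmid, divide the cleared lysate equally between equal resin volumes, and compare equal fractions of the eluates on one gel.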